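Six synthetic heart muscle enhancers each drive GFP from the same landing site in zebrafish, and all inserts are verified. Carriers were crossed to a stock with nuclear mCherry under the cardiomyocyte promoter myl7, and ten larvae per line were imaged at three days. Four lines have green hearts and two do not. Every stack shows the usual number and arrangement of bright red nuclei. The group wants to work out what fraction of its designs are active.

A hasty tally miscounts enhancers as inactive when a line has lost or altered its target cells. To see why, let C = 1 if normal cardiomyocytes are present and A = 1 if the enhancer works detectably in them, with each otherwise zero. Green signal is then G = C × A. When C is unknown, G = 0 leaves A undetermined.

Here the independent myl7 label establishes C = 1 in every larva, so G = A. No further stain is needed. Score four of six designs active, and two as having no detectable activity at three days.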